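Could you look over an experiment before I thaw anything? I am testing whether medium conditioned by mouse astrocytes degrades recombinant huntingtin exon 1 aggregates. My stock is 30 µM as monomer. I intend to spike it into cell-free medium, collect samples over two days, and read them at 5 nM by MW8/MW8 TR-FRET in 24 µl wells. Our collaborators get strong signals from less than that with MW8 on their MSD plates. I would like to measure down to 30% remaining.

Raise the starting concentration in the well to about 600 nM. With MW8 on both sides, TR-FRET has a floor near 40 nM and roughly a hundredfold range, so 5 nM will probably be indistinguishable from medium. Your collaborators' assay is around a thousand times more sensitive, plausibly because it captures aggregates and washes away background. Sharing their antibody does not give you their sensitivity.

Spike the medium at 2.4 µM. Resuspend each sample, dilute it twofold in buffer containing albumin and Tween-20, and add 12 µl to 12 µl of mix holding 4 ng MW8-terbium and 40 ng MW8-d2. These amounts preserve the concentrations of the 6 µl recipe. Wait one hour at room temperature, then measure at 665 and 615 nm. Your 30% endpoint will be 180 nM, comfortably detectable.

Support for these limits is narrow, and medium may shift them. Beforehand, make a twofold series from 2.4 µM to about 20 nM at the same final medium content, and pick a point high in the proportional stretch. If your biology requires a low nanomolar spike, use your collaborators' format.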